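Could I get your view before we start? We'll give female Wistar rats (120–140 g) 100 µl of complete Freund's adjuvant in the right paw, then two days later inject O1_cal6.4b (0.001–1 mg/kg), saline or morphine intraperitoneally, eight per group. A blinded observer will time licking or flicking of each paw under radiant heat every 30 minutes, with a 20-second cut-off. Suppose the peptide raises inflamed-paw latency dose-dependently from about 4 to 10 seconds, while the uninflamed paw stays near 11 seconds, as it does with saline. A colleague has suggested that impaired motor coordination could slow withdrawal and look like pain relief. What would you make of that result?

My worry about coordination makes a prediction we can check. The peptide is given systemically, so if it made the rats clumsy or sluggish, both paws should respond later. Yet the uninflamed paw stays at 11 seconds, just as with saline, and the 20-second cut-off leaves plenty of room to see slowing. A motor deficit big enough to add six seconds on one side would hardly add nothing on the other. The inflamed paw also rises with dose to just short of normal, which fits removal of sensitisation.

So I'd drop the motor explanation. I'd read this as dose-dependent, nearly complete reversal of inflammatory heat hyperalgesia, with normal heat sensitivity preserved.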